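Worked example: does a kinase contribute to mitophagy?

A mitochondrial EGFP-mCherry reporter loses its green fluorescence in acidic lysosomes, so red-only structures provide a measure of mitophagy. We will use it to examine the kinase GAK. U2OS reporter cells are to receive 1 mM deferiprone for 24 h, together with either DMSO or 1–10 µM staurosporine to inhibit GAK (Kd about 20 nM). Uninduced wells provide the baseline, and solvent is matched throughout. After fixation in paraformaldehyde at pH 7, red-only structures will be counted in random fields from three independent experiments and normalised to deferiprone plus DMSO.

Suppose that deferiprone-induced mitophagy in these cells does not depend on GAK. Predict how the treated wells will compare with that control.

If GAK is dispensable, inhibiting it should leave the red-only count unchanged, and the treated wells should sit near 100% of the control. That prediction requires the drug to leave everything else that matters alone.

Could another target, such as RIPK2, or a nonspecific effect of the compound interfere? One extra target would matter only if mitophagy or survival depended on it. Staurosporine, however, inhibits a large share of the kinome at nanomolar concentrations, and 1–10 µM is roughly 50–500 times its Kd for GAK. Even allowing for competition from cellular ATP, many kinases will be blocked, including ULK1, which initiates autophagy. More decisively, 1 µM staurosporine is a standard way to trigger apoptosis within hours. By 24 h, most cells will have shrunk, fragmented or detached. Matching the solvent does nothing to correct this, because only the treated wells suffer it.

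Red-only structures per field will most likely fall sharply, while counts in the remaining cells will be unreliable because their mitochondria and lysosomes are damaged. Testing GAK calls for a selective inhibitor with its inactive analogue, supported by knockdown and rescue, with viability checked and counts expressed per cell.

The prediction of no change therefore fails. The treated wells will probably show far less countable mitophagy, or be unscorable, even though GAK plays no part in the process.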